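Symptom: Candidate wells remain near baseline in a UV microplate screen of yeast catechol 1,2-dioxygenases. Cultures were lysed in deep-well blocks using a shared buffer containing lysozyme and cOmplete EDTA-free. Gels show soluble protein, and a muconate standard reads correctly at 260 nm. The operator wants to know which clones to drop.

Likely cause: The cocktail can cut activity more than tenfold, making working clones look empty. Evidence is limited to one yeast enzyme, so verify each clone.

Remedy: Mark these wells inconclusive and postpone iron supplements or reannotation. Regrow the clones and lyse paired samples cold, with and without cocktail, adding no EDTA. Read promptly, as refrigerated or frozen lysates can also test falsely negative. In a third well, return cocktail to inhibitor-free lysate at the screening dose and exposure time. Keep clones whose activity emerges without it and falls when it returns.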